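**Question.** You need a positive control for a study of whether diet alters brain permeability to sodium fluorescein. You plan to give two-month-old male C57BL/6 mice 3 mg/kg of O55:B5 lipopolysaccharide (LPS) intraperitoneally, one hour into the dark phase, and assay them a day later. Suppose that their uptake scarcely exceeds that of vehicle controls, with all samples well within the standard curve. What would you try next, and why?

**Model answer.** An insensitive reader would be most people's first suspect, but samples well within the standard curve are not being lost below the detection limit. What matters more is that this control is made by injuring an animal which must then stay alive for a day. Strengthening such a treatment pushes up the response and the risk together, and deaths may arrive before the response is dependable.

Moving to 5 mg/kg of LPS could therefore produce some leak while killing part of the control group. Staying at 3 mg/kg could make a sound assay seem unable to detect barrier damage. Either way, a negative result for the diet would be hard to interpret.

In these mice, one evening injection may have no dose that is both effective and survivable, so I would next repeat a smaller one. That can give consistent leak with negligible mortality, although its mechanism is unknown.

Having confirmed the lighting and LPS handling, I would inject 2 mg/kg one hour after lights-off on each of two successive days, monitoring weight and humane endpoints. Twenty-four hours after the second dose, I would give 100 µL of 100 mg/mL fluorescein subcutaneously, then anaesthetise, collect serum and perfuse after 45 minutes. Experience differs among laboratories, so I would accept this as the positive control only once a small group had survived it with uptake distinctly above time-matched vehicle animals.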